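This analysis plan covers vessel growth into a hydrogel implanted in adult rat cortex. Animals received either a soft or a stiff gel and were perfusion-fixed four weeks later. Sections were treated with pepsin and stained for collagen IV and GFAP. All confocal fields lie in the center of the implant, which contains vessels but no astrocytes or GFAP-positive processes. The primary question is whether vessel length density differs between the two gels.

Vessels are usually traced from collagen IV, which in perfusion-fixed rat brain can miss segments heavily wrapped in GFAP. Our fields contain no such wrapping, so this selective loss does not apply, and we will use the standard collagen mask.

An analyst blind to gel type will apply one segmentation rule, reduce the vessels to centerlines, and check the traces against the raw images. For each rat, length density will equal total centerline length divided by sampled implant volume. We will report the difference between gels with a confidence interval, treating animals as replicates.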